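Sorbent cartridges are meant to collect organic matter, with its bound metals, from river water. At natural pH, however, most of those molecules are charged and run through to waste, so the extract understates what the river carries.

Electron microscope grids also collect unevenly. Zinc assembles the protein vimentin into large bundles, yet grids show little, probably because the bundles attach poorly or wash away. Both methods report only what they retain.

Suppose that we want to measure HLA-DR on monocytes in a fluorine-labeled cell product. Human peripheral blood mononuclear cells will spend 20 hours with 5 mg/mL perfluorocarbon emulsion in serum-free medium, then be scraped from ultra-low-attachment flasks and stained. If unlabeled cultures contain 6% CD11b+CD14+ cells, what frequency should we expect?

Here too, collection precedes measurement, and anything that resists collection will look scarce. The scraped suspension corresponds to the extract or grid, although sticking would now cause the loss: labeled monocytes may cling to the flask. They may also internalize CD14 and escape the gate. Neither explanation is established, but expecting 6% could leave too few cells to analyze.

Overnight labeling can lower this fraction roughly 8- to 17-fold despite low-attachment plastic, scraping and unchanged viability. Although the evidence is limited, plan on 5–12% of the unlabeled frequency, here 0.3–0.7%. Acquire about 330,000 live events to obtain 1,000 monocytes, and check recovery separately by comparing absolute monocyte yields in paired labeled and unlabeled cultures.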